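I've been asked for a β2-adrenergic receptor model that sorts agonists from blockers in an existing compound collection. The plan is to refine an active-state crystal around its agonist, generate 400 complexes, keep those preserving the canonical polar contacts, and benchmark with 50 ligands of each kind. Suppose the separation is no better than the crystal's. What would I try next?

The obvious suspect would be the wrong receptor state, but I'm starting from an active one. That leaves me looking at a checklist applied before any performance test. If useful candidates needn't tick every box, I lose a whole category without seeing it. It reminds me of root DNA discarded for poor absorbance ratios when a trial PCR would have worked.

My contacts are those ratios, and the benchmark is the PCR. An oddly bound agonist might leave a pocket that other agonists fit well, so I could blame refinement for what my selection did.

Canonical poses don't reliably identify good screening pockets, and a flipped pose or missing contact can belong to the winner. I'd therefore reopen all 400, take about 25 on docking and protein-quality scores, and cluster by interaction fingerprint. Every cluster, even a singleton, sends its best scorer forward. I'd measure agonists against blockers and separately against decoys, replacing the crystal only if the advantage survives on held-out agonists.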